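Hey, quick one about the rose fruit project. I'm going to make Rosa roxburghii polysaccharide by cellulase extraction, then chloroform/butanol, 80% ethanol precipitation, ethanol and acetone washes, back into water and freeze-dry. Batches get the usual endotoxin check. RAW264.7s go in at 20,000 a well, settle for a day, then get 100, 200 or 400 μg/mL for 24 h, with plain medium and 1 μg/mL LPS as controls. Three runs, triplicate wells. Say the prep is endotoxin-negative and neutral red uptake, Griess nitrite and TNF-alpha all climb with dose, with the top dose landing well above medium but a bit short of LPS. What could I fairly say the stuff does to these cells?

A RAW264.7 cell in this experiment gets a day to attach and recover, then meets dissolved polysaccharide in otherwise familiar medium. If its surface receptors respond, TNF-alpha secretion begins within hours, inducible nitric oxide synthase follows, and nitrite accumulates. Both products should be readily measurable at 24 hours, and 20,000 starting cells should not have exhausted a normal well by then.

The first concern is whether the cell is responding to something carried along with the polysaccharide. Endotoxin is the strongest candidate because tiny amounts suffice, but a response approaching that of 1 μg/mL LPS would need contamination that a valid endotoxin test should easily detect. The solvents should be largely gone after washing and freeze-drying, and would tend to suppress the cells anyway. Some cellulase-derived material or bound phenolics may survive, which limits attribution to a particular molecule but leaves the activity of the preparation intact.

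The second concern is cell number, since more cells would take up more neutral red and secrete more of everything. That could contribute to a modest rise in dye uptake. However, resting cells make little nitrite or TNF-alpha, so approaching the LPS response would take many times more cells, which one day of extra growth cannot supply. Widespread toxicity is also a poor explanation, because dying cells lose the ability to retain neutral red.

The fair conclusion is that the polysaccharide preparation activates RAW264.7 macrophages in a dose-dependent way over 100–400 μg/mL, increasing nitric oxide production, TNF-alpha release and neutral red uptake, with no detectable endotoxin to account for it. The top dose gives a response somewhat below that of 1 μg/mL LPS. The neutral red result is best described as consistent with increased pinocytic or lysosomal activity, since particle phagocytosis was not measured. This supports immunostimulatory activity in vitro, with the receptor and any effect in animals still to be established.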